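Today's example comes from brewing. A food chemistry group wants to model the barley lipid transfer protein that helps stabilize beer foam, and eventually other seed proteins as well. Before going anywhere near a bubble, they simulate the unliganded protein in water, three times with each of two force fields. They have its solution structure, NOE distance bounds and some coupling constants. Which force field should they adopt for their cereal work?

You might score six runs and test three against three. But the NMR tube held all the conformations at once. A contact that is missing from one run may be supplied by another, so judging runs alone exaggerates the errors.

Start with matching conditions and equally long windows, and note which force field refined the reference structure, because it may have an advantage.

Then comes the crucial move, which is pooling. For every restraint, take R = [mean(r^−p)]^(−1/p), where r is each run's distance, averaged with the same power. Choose three for windows up to about the tumbling time and six for much longer ones. In doubt, try both. Subtract the bound, counting pseudoatom corrections just once, set negative values to zero, and average over all restraints. Keep individual run scores for spotting instability.

Next, look at where the worst violations fall. Do they crowd around one residue? It may be misassigned, and that alone can tip the contest. If a correction is justified, give it to both force fields and show both answers.

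Now widen the comparison to couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD. The structural measures stay per run.

So far our brewers know about one protein, and proteins can differ more than force fields do. To generalize, they need dozens of diverse, ligand-free monomers, at least in triplicate. They fit mixed-effects models, with force field fixed and protein and nested replicate random, dropping the replicate level for pooled scores. If residuals aren't Gaussian, they power-transform the metric. A likelihood-ratio test compares maximum-likelihood fits with and without force field, and pairwise comparisons follow for each metric, controlling the false discovery rate.

Lastly, they leave out each protein and replicate in turn, and report effect sizes and conflicts between metrics. Related force fields may differ by mere hundredths of an ångström in mean violation. That expectation rests on short, unconverged simulations of folded proteins, so extend your runs and see whether it holds.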